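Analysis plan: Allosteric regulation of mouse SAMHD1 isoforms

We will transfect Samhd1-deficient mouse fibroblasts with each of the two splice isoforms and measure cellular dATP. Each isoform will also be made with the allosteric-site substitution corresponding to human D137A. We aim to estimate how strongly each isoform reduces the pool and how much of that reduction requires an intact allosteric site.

Reference construct. Each isoform's null will be the equivalent of the human catalytic mutant D207N, located by alignment. The allosteric mutant will not define zero activity. Human D137A, reportedly defective in vitro, still produces part of the wild-type dNTP decrease when overexpressed in proliferating 293T cells under SAMHD1 knockdown. Should the mouse versions do likewise, using them as baselines would understate depletion. Laboratories disagree about the human result, and we will test the mouse proteins directly.

Measurements. Three independent transfections will each include vector and all three forms of both isoforms. Samples taken at 48 hours will supply both dATP values and SAMHD1 blots.

Analysis. An isoform will be evaluated only if its wild type decreases dATP and its catalytic mutant matches vector. An allosteric mutant falling below vector will be classed as depleting. One matching vector at wild-type expression will be classed as nondepleting in these fibroblasts.

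We will report each construct's depletion as 1 − (its dATP ÷ dATP with the matching catalytic mutant).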